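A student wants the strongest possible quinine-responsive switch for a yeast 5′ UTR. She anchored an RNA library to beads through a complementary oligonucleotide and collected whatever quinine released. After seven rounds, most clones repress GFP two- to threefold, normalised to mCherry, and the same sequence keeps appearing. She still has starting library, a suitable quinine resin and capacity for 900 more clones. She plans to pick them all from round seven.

**1. Why might her plan miss the best switch?**

Her procedure, Capture-SELEX, enriches switches efficiently, but only among RNAs that first pair with the oligonucleotide. Aptamers whose docking sequence is buried in their own fold are depleted every round, however well they regulate. More picking will mostly return her dominant sequence.

**2. What should she do instead?**

She should take the starting library through about ten rounds of column SELEX: preclear on blank resin, bind to quinine resin, wash with twelve column volumes and elute with roughly 500 µM quinine. She should then clone rounds six, eight and ten, presort for GFP without quinine, and score individual clones as GFP/mCherry without ligand divided by GFP/mCherry with it.

**3. If 100 clones from each pool show nothing, should she stop?**

No. Columns reward binding, so switches may be rare. A 95% chance of finding one at frequency f takes about 3/f clones, so spending her remaining 600 on late pools covers one in 200. Evidence on how often columns win is thin. She should retransform outliers and compare them directly with her current best.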